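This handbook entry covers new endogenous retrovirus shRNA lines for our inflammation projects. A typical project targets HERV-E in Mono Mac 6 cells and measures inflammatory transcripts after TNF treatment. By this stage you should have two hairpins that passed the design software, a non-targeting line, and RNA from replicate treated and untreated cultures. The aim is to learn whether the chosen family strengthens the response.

A quick report that the target and the response both fell may credit one family with the work of several. Families with no hairpin match can decline too, possibly because less retroviral RNA means less interferon or NF-κB activity at their promoters. Design software cannot detect this. How often it happens is unknown, so check every new line.

1. List about five other families expressed or inducible in your cells, and include distant ones. This choice matters most, because checking only close relatives would miss an effect carried by signaling. HERV9NC, HERV4 and HERVK3 are starting points for human monocytes if you have no expression data.
2. Align each family's copies, cluster them, and place primers where each cluster varies least, so that you capture many copies. Reject pairs that amplify the target, since they would mimic a wider knockdown.
3. Put these assays on your first validation plate. Keep hairpins separate and include both treatments, since the breadth may differ. Add no-reverse-transcriptase wells, because genomic copies also amplify.
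4. Subtract the reference Ct from each family's Ct, then subtract the equivalent difference for the non-targeting line to get ΔΔCt. The fraction left is 2^(−ΔΔCt). Record "spared" only when its confidence interval excludes a meaningful drop, as noisy data can hide one.
5. Match your claim to the panel. If others fell, ascribe the phenotype to lower expression of several families following targeting of one. If they held, name the families over which specificity was shown.
6. To implicate double-stranded RNA, pull it down and compare each affected family with input. Reverse-transcribe each strand separately, because antisense RNA can outnumber sense severalfold.
7. To explore feedback, inhibit interferon or NF-κB signaling in controls and restore it in knockdowns. Feedback predicts that the other families will fall and rise, respectively, though this test is unvalidated. Concordant hairpins make off-target silencing less likely, but both would set off feedback.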